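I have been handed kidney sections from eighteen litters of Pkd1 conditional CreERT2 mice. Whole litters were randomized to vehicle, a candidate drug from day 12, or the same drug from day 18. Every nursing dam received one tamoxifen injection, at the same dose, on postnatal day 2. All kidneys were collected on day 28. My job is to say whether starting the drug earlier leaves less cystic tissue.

Tamoxifen went in on day 2 for every group, so only the drug's timing varies. Had induction ages differed, I would worry, because measured deletion after milk delivery can sink to around 1% beyond the first week. I would then need target-locus measurements, confirmed by a calibrated junction assay, at each age.

Here induction was identical and came well before treatment, so the ordinary comparison stands. I will score cystic area blind, divide by total section area, average within litters, and compare the three arms by analysis of variance, reporting the early-versus-late difference with its confidence interval.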